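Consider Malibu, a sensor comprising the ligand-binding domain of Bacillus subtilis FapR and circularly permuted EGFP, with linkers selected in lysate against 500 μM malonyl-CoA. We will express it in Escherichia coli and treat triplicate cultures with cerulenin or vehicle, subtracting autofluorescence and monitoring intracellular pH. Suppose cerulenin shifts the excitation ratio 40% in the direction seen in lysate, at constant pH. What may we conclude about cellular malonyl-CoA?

With autofluorescence subtracted and pH constant, the shift points to ligand binding. Could the ligand be free CoA or acetyl-CoA, given that selection used only malonyl-CoA? FapR recognises the malonyl group's terminal carboxylate, which both lack, and changing the linkers leaves that pocket intact. A competing metabolite would also have to rise to explain the signal. Cerulenin blocks the condensing enzymes that consume malonyl units, so malonyl-CoA accumulates, tending to draw CoA away from the other pools. Cross-reactivity is therefore an unlikely explanation.

We may conclude that cerulenin raised free cellular malonyl-CoA. The 40% describes the sensor's response, and converting it to a concentration change requires calibration.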